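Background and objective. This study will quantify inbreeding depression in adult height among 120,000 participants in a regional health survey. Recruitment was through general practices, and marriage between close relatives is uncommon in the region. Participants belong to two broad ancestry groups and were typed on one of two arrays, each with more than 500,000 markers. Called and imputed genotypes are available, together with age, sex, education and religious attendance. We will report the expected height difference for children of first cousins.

Choice of estimator. We will use F_ROH, the proportion of the genome lying in long runs of homozygosity (ROH). These segments are identical by descent and so capture the rare recessives thought to drive depression. Frequency-based F_UNI additionally registers chance homozygosity at common SNPs, reducing its slope to around var(F_ROH)/var(F_UNI) of the F_ROH slope. Twice the variance means losing about half the effect. Outbred samples like ours are most vulnerable, regardless of size.

1. We will analyse called autosomal genotypes separately by ancestry and array, without imputation or linkage disequilibrium pruning. We will exclude SNPs with minor allele frequency under 5%, and SNPs or participants with missingness above 3%.

2. ROH will be identified in PLINK with settings validated for human array calls:

```
--homozyg --homozyg-window-snp 50 --homozyg-snp 50
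--homozyg-kb 1500 --homozyg-gap 1000 --homozyg-density 50
--homozyg-window-missing 5 --homozyg-window-het 1
```

3. F_ROH will equal total ROH kilobases divided by 3,000,000.

4. Height will be modelled on F_ROH, age, sex and at least ten principal components. The slope times 0.0625 gives the first-cousin figure. The slope's standard error is about residual SD/(√N × SD(F_ROH)), so intervals may be wide.

Verification. Results elsewhere are mixed, and F_UNI may be preferable if causal variants are common. We will therefore make these checks.

- We will obtain F_UNI with `--ibc`, compare its slope with the variance-ratio prediction, and fit both estimators simultaneously, expecting F_ROH to predominate.
- One model will include the fractions in 1.5–5 Mb ROH and longer ROH, plus homozygosity outside ROH (approximately the `--het` coefficient minus F_ROH). We expect similar ROH slopes and little effect outside. An effect restricted to the longest runs could indicate social confounding.
- We will inspect linearity across F_ROH bins and test adjustment for religious attendance and education, recognising that inbreeding may itself affect education.
- If siblings are sufficiently numerous, we will regress within-family height deviations on F_ROH deviations, since confounding may modestly inflate population estimates.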